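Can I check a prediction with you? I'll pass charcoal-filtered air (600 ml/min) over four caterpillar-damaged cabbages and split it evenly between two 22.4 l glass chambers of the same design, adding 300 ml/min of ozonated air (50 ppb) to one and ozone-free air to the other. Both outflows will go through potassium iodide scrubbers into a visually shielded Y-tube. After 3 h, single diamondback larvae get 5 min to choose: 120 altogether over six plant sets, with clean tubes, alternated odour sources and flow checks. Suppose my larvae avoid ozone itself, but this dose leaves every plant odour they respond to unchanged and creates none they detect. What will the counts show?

The prediction depends on what actually reaches the larvae. Each chamber receives 300 ml/min of the same plant air plus 300 ml/min of added air, so the odours are equally diluted, and 50 ppb in the added stream becomes about 25 ppb after mixing. At 600 ml/min, a 22.4 l chamber has a residence time of about 37 minutes. Three hours allows nearly five volume changes, bringing both sides close to steady state.

The potassium iodide scrubbers then remove the ozone before the Y-tube. Avoidance would require enough breakthrough for larvae to detect, which is unlikely with fresh scrubbers at such a small load and can be checked at the outlet. The reaction can liberate some iodine on the ozonated side, but the ozone supply limits this to trace amounts, much of which should stay in the excess iodide. There is little reason to expect it to steer the larvae. Any ordinary loss of plant odour in the scrubbers applies to both streams.

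A difference between the chambers or their lines could also create a preference, and swapping Y-tube arms would not remove it if ozone always used the same chamber. However, it would take a detectable contaminant, leak or humidity difference. With a shared plant source, matching glass chambers and checked flows, that is unlikely, while shielding and alternation deal with positional bias.

The counts should therefore show no preference, at about 60 larvae per side if all 120 choose, or half of the responders per side if some do not. Chance alone would usually give anything from roughly 49 to 71 on one side. The larvae's aversion to ozone will not appear, because they meet two effectively ozone-free streams carrying equivalent plant odours. An even split would show that this exposure left the odour's attractiveness unchanged, and would say nothing about their response to ozone itself.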